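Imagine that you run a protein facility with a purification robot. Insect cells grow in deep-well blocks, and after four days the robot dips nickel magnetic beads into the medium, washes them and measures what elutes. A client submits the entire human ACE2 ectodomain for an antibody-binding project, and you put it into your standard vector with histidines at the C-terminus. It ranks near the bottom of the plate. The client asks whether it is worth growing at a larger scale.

That reading arises in three stages: cells secrete a protein, it sits in the medium for days, and beads retrieve it by its tag. We tend to blame a low number on the first stage. But ACE2 is a zinc carboxypeptidase, and during the wait it can nibble off its own histidines. Secretion is fine, yet beads, just like columns, have little to grip. Adding inhibitors on the robot cannot put the tag back.

So blot the medium twice, once for ACE2 and once for His. If only ACE2 is strong, suspect trimming.

What should you change? Your client needs binding, so mutate threonine 371 to tryptophan. That bulky side chain plugs the substrate pocket, the tag survives, and a scaled-up culture without EDTA should deliver about ten milligrams per liter. You could instead chelate the zinc with 1 mM EDTA at infection, but expect a milligram per liter at most. Save that for clients who need active enzyme.

Those numbers belong to one Sf9 construct design, so check your own vector with both blots.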